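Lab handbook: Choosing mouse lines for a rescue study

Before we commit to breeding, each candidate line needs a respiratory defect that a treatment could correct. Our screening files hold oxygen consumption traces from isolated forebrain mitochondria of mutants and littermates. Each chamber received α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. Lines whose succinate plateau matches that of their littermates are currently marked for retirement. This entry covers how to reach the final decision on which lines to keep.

Do not retire a line on these traces. Substrates added before rotenone still influence the succinate plateau. In brain mitochondria, starting with α-ketoglutarate instead of glutamate can cost two fifths or more of the rate and conceal a deficit of about a fifth.

1. **Repeat the screen with 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate.** This step matters most. Through aspartate aminotransferase, glutamate removes oxaloacetate, a potent complex II inhibitor, whereas α-ketoglutarate favours its formation. Rotenone does not block this reaction.
2. **Add 2 mM ADP and 10 mM pyruvate.** Record the complex I-linked rate, which helps locate any defect.
3. **Add about 1.5 µM rotenone, then 10 mM succinate.** Record the plateau, and titrate to make sure the doses suffice.
4. **Add atractyloside.** This gives the non-phosphorylating rate. Compare absolute rates as well as respiratory control ratios, because both rates can fall together.
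5. **Run α-ketoglutarate separately on each preparation.** Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the genotype gap depends on the background. We check because the evidence is limited to mouse brain under particular conditions, and the mechanism is inferred. Never apply a fixed correction to old files, since genotypes may be suppressed unequally.
6. **Confirm with another glutamate protocol.** Adding succinate before rotenone tests whether the result survives a change of order.
7. **Check specificity.** A defect confined to succinate oxidation should spare complex I-linked and complex IV rates and raise the ratio of complex I-linked to complex II-linked respiration. Assay the enzyme directly before naming it as the treatment target.

Base breeding decisions on the glutamate runs, which may still show no defect. Until then, label the files "succinate-supported respiration with α-ketoglutarate, malate and rotenone" and note that inhibition may have masked a difference.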